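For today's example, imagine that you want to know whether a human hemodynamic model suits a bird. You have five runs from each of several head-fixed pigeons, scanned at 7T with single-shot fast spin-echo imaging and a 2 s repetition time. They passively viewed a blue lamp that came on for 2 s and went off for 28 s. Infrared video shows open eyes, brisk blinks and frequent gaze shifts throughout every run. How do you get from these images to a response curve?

Before averaging, ask whether the animal was looking. Pigeons that are used to a scanner often drift off between lights, and trials with closed eyes should drag the mean down. Where that happens, you build in motivation, with approved overnight water restriction and a small drink during each stimulus. But remember the video. These birds were alert throughout, so you can use the passive data as they stand. Adding water would only mix reward into a visual measurement.

So we proceed in the standard way. First, mask out the eyes, because they are large and their movements can mislead registration. Then correct for head motion.

Second, find the responsive entopallium using only the opening run. Set that run aside, since choosing voxels and measuring them in the same data inflates the response.

Third, extract the region's signal from the other four runs and remove slow drift. Cut it into trials, express each as percent change from the 2 s before the lamp came on, and average them for each bird.

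Fourth, fit that average with a 2 s boxcar convolved with h(t) = A[g(t; α1, β1) − c·g(t; α2, β2)]. Here g is the gamma density, β^α·t^(α−1)·exp(−βt)/Γ(α). Start with α1 at 7.7, β1 at 1.74, α2 at 11.5, β2 at 0.74 and c at 0.25. The data will say little about the undershoot, so bound its parameters using pilot scans.

Finally, look at your curve. You should expect a rise of roughly one percent, peaking around five seconds, with a width of four to six seconds at half height. Those expectations rest on few animals, so compare your own birds with one another. If they consistently peak about two seconds ahead of the human model, use your fitted pigeon curve in later analyses.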